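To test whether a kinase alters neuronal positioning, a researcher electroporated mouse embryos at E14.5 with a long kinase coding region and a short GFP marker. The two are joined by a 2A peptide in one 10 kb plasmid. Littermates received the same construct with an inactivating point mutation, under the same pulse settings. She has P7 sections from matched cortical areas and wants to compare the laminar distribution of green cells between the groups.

Depth distributions like these arise when pulses drive DNA into cells near the ventricle and the resulting neurons migrate outward, with later-born cells settling above earlier ones. When marker and effector are separate plasmids of unequal size, the smaller appears to penetrate farther. It then labels extra deep neurons, while the larger favors superficial ones, and the marker becomes an unreliable guide to the effector.

Here, both coding regions travel on one molecule and are translated from one transcript. Their individual lengths cannot send them to different cells. The control plasmid is equally long, so length does not distinguish the groups either. Green cells can therefore be taken as expressing the construct, and the ordinary analysis applies.

With group identities hidden, measure each green soma's distance from the pia and divide it by local cortical thickness. Sort these relative depths into ten equal bins, then calculate the bin fractions and mean for each animal. Compare active with inactive kinase using animals as replicates and accounting for litter. A consistent shift supports an effect of kinase activity on positioning.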